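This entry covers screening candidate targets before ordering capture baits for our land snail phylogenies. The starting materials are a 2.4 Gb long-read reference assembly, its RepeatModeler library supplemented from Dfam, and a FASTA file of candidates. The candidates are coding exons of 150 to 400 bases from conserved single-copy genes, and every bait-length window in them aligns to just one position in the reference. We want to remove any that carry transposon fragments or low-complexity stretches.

A standard RepeatMasker screen is sufficient for this job. Whole snail assemblies need a separate tandem search, because long satellite arrays can evade both library discovery and RepeatMasker's short-unit detection. These candidates are short exons that align uniquely throughout, whereas sequence from such an array would align at many positions.

1. Run RepeatMasker on the candidate FASTA, supplying the custom library with `-lib`. Public collections alone represent snail transposons poorly.

2. Leave simple repeat and low-complexity detection switched on. Brief runs of short motifs can occur within coding sequence, and the built-in search is suited to them.

3. Trim the flagged stretches, and drop any candidate left shorter than one bait. Baits overlapping these stretches can capture unrelated DNA and waste sequencing reads.

4. Save the library version and the list of rejected candidates, so that the selection can be reproduced.

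5. Send the retained targets for bait design. Arrays elsewhere in the reference lie outside the targets and do not need to be annotated for this order.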